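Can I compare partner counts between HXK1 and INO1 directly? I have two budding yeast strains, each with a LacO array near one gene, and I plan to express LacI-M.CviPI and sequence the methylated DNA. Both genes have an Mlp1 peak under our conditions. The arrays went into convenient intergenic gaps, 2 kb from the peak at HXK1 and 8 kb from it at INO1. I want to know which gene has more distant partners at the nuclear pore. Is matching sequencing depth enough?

No, because your design favors INO1 before you sequence anything. At 2 kb from a pore attachment site, expect several times fewer distant contacts than at 8 kb, possibly less than a tenth as many. The likely reason is that a short leash keeps the enzyme in a small space. Both strains can show excellent methylation around the array, so that check will not warn you.

Rebuild the HXK1 strain with its array about 8 kb out, within the usual 7–9 kb window. Look upstream and downstream at both loci to make sure no other Mlp1 peak is closer. Don't overshoot by much, or more of your partners will be unrelated to pores. Keep the old strain, since 2–3 kb is useful for picking out the closest partners.

Use 256 repeats in each array, and include a control that expresses the fusion without any array. Induce weakly for roughly two hours, after titrating for the best ratio of local methylation to that control.

Pull down methylated DNA with an antibody and sequence it. Tally reads by nucleosome-depleted region, because fixed windows wash out the signal. Keep gains over the control with log2 fold change above 0.7 and adjusted P below 0.05, then count those on other chromosomes or more than 30 kb away. Publish each total with its distance to the anchor.

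To support the pore interpretation, compare the Mlp1-bound share of your partners with the share among all nucleosome-depleted regions, looking for a several-fold excess. Repeat in an mlp1 mlp2 double deletion, where pore-dependent contacts should vanish and local ones remain. Verify a few pairs by targeted 3C, since 4C, Hi-C and Micro-C usually overlook them.

The spacing advice rests on limited evidence, and the mobility explanation is inferred. Running your old and new HXK1 strains together will show how much position matters there.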